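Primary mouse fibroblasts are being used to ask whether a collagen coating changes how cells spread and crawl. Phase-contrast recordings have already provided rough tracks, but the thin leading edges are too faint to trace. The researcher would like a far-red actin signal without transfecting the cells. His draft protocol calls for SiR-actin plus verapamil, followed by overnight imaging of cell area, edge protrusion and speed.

**Why reconsider this label?**
Crawling requires actin turnover, and SiR-actin grips and stabilises filaments. In HeLa cells, prolonged exposure can cause blebs and aggregates at just 100 nM, and verapamil can hasten blebbing.

**What is the gentler choice?**
Use SiR-XActin, which binds about 100 times more weakly. Give 0.5–1 µM two hours before recording, omit verapamil and leave the probe in, since it washes out quickly.

**Will these fibroblasts respond like HeLa cells?**
That is uncertain, because effects vary with cell type. Compare outlines and speed against solvent-only fibroblasts in phase contrast overnight.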